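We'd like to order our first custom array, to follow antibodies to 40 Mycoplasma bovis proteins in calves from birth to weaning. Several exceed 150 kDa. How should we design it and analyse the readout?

I'd print smaller proteins whole and split the large ones at domain boundaries into overlapping fragments of 300 to 500 residues. Have the genes recoded, because Mycoplasma's TGA tryptophan codon stops translation in E. coli, and remove signal peptides. Order triplicate spots with bovine IgG, buffer, tag and expression controls.

Sample before colostrum, at 48 hours, then fortnightly. Pilot known positive and negative sera at 1:100 to 1:1,600, avoiding milk and BSA blockers, which can contain bovine IgG. Run each calf's series together alongside a reference pool.

Analyse log2 signal over negative controls with mixed models, looking for rises above each calf's maternal antibody decay. Plot fragments separately against age before scoring each protein. If one stays high and flat, taking the brightest would hide changes in the others, so average all their log signals, including that one. Confirm key hits by ELISA.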